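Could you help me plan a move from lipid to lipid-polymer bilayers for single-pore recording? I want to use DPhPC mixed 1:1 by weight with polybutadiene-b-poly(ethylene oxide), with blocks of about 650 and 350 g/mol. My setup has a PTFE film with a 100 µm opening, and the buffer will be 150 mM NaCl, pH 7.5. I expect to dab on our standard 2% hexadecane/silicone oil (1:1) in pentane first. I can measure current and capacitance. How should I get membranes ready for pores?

Replace that pretreatment with 4% v/v hexadecane in pentane, and leave out the silicone oil. Your blend leaks with the standard mixture, even though pure DPhPC seals with it. With hexadecane alone at 4%, it is tight enough for single pores. Silicone may be the cause, but the mixture also delivers only a quarter as much hexadecane, and the change works whichever is responsible.

1. Clean the chamber and fit a fresh film. A good lipid seal does not exclude silicone residue. Traces may not matter, but removing them is cheap.
2. Make the solution, for example 40 µL of hexadecane brought to 1 mL with pentane.
3. Put one drop on the aperture and let the pentane evaporate for about two minutes.
4. Form the bilayer in your usual way, using the blend at 5 mg/mL in pentane.
5. Measure the leak before adding pores. As a rule of thumb, aim below 0.1 nS, or 10 pA at 100 mV. Check capacitance too, since an oil plug also passes little current.
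6. If it leaks, repeat with a new film and a cleaned chamber, and run a DPhPC control alongside.

If you later change the polymer, ratio, aperture or buffer, this behavior is not assured. Compare both pretreatments on several clean films each, measuring leak and capacitance. Use either if both seal, and drop the mixture if it alone leaks.

Should you want to know the cause, remake the mixture with pentane in place of its silicone. Consistent seals point to silicone. Leaks point to too little hexadecane, without clearing silicone.

If you move on to 25% blood, expect about ten minutes of recording at most, and replace a well-sealed membrane that fails around then using the same oil. Keep your old mixture for pure DPhPC, and prepare all these hybrids with 4% hexadecane.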